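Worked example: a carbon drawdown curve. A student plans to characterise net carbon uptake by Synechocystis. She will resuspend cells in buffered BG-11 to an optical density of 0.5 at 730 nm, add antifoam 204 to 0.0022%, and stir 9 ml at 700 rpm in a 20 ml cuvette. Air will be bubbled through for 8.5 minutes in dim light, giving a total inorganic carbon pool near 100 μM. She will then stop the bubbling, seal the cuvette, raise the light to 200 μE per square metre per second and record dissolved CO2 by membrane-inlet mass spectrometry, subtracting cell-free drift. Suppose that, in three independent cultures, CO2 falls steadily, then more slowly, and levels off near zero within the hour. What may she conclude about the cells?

Sealing the cuvette traps oxygen, which competes with CO2 at Rubisco. However, the small carbon pool limits its production: fixing 100 μM carbon releases roughly 100–130 μM oxygen, on top of about 250 μM from air. Even if none entered the headspace, that is only a 50% rise, too little to matter much in cells that concentrate CO2 in carboxysomes.

She may conclude that the cells take up carbon at a roughly constant net rate while it is plentiful, slow as it becomes limiting, and remove nearly all that is available. The early slope gives their net uptake rate at this light level, and the low endpoint shows high-affinity uptake, consistent with an active carbon-concentrating mechanism.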